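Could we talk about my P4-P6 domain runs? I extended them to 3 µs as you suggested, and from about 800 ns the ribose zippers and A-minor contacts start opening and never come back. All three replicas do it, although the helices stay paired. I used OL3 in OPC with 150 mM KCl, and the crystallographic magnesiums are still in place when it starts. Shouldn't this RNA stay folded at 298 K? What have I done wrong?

You've probably done nothing wrong. With enough magnesium, P4-P6 should stay folded at 298 K, and my best bet is the OPC water, which can disrupt intricate RNA folds, often only after 500 ns or so. Ribose zippers and A-minor contacts rely on 2'-hydroxyl hydrogen bonds, which can be too weak relative to hydration with OL3 in OPC. That fits tertiary contacts failing in every replica while the helices survive.

The other serious candidate is too little magnesium overall. The crystallographic ions can stay put while the RNA lacks the diffuse Mg²⁺ that helps its two halves pack together. It is also worth checking that the ions in the A-rich bulge keep their crystal ligands, since staying nearby doesn't guarantee correct coordination.

To separate these, plot the individual hydrogen bonds at the tetraloop-receptor and between the A-rich bulge and P4, alongside magnesium coordination and the distance between the helical stacks. Hydrogen bonds giving way while the fold is still compact favor the water explanation. If the stacks strain apart or the metal core rearranges first, suspect the ions.

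Next, I'd restart from the folded structure with plain OL3 in SPC/E and matching ions. SPC/E tends to preserve such contacts better, as do TIP3P and nonpolarizable OPC3. That isn't certain for P4-P6, so track the same bonds throughout and compare with your OPC runs. In parallel, try gHBfix21, which includes corrections for 2'-hydroxyl interactions. If the analysis points to ions, add hydrated Mg²⁺ until roughly 5-10 mM remains in bulk, and equilibrate with the RNA restrained for 50-100 ns. Place it away from the phosphates, because accidental direct binding can outlast the run. Give each condition three replicas of at least 2 µs, as none is a guaranteed cure.

If it still opens and you need the folded state, apply targeted HBfix or weak flat-bottomed restraints to the native tertiary hydrogen bonds and report them. Your frames from before the opening remain useful for describing near-native dynamics, but I wouldn't interpret the rest as a real unfolding pathway.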